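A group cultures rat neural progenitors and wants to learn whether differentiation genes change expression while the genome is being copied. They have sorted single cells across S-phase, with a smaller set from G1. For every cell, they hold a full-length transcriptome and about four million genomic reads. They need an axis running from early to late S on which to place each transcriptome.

Start with how the reads arise. A bin's expected count is proportional to sequencing depth × local bias × copy state, where the state is 1 before replication and 2 afterward. G1 cells have state 1 throughout, so dividing by their depth-normalized profile cancels the bias.

Two levels remain, which a two-state hidden Markov model can separate across 40–80 kb bins. Excluding X, abnormal chromosomes and blacklisted regions, progress is R = 100 × replicated bins / analyzed bins. Nearly unreplicated and nearly finished genomes both look flat, so retain R from 10 to 90.

Each transcriptome shares its cell's R. Thus we fit the generalized additive model log expression = smooth function of R + error. Well-expressed genes passing a 0.05 false discovery rate become markers, whose ordering should be confirmed in independent progenitors.

Seurat instead subtracts coarsely matched controls from human tumor markers. Nothing centers those differences on zero, and two negatives mean G1, so most S-phase cells can be mislabeled. Another line's progression markers may also transfer poorly. The error in rat progenitors is unestablished, but plotting labels against R will reveal it.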